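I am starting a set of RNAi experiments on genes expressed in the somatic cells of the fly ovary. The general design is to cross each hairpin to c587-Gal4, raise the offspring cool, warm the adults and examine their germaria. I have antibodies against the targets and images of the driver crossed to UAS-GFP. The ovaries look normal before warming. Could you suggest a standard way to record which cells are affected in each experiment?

Base each record on staining for the target. Reporter images can understate the territory, because cells with too little Gal4 to look green may still silence a gene. For strong hairpins, your starting expectation should include cap cells as well as escort and early follicle cells, even with development at 18°C and only adulthood at 29°C.

1. Stain knockdowns and controls on the schedule used for phenotyping. Add a sample before warming, since normal anatomy can conceal protein loss.

2. Identify cells using anatomy and a Gal4-independent marker such as PZ1444. Include GFP-negative neighbors.

3. Record the fraction remaining for each cell type: knockdown intensity divided by control intensity in that type, both after background subtraction. Germ cells that express the target make a suitable staining reference, whereas cap cells do not.

4. Confirm the pattern with an independent hairpin, and list every depleted population as a possible source of the phenotype.

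Repeat this for each target. Evidence for cap cell loss is limited and qualitative, and weak hairpins or stable proteins may leave those cells unaffected.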